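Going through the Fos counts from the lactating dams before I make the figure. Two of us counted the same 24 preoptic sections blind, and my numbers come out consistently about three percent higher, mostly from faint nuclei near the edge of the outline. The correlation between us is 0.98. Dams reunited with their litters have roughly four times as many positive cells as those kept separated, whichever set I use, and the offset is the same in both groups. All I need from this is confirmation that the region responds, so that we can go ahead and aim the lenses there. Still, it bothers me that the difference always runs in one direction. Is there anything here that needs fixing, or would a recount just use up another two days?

Nothing needs fixing, so skip the recount and go ahead with the lenses. A three percent difference between counters is very good agreement for Fos, and it is tiny beside a fourfold effect. Because the offset is the same in both groups, it leaves the comparison essentially untouched.

A difference that always runs one way is what you'd expect when two people draw the line for a faint or borderline nucleus in slightly different places and each sticks to it. A recount would most likely just reproduce those two thresholds.

For the figure, I'd do the following:

- Plot the mean of the two counts, or one complete set, with one point per dam, since the animal is the unit of analysis.
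- State in the methods that two blinded observers counted the sections, with a correlation of 0.98 and a mean difference of about three percent.

While the sections are out, note where the labelling is densest relative to the midline and anterior commissure, which will help you set the lens coordinates.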